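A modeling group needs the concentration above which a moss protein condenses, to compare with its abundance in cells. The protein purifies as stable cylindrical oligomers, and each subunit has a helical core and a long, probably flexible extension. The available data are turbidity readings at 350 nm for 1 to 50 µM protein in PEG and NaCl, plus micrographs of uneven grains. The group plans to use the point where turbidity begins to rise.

Start with what produces the signal. Oligomers, aggregates and droplets all scatter light. In a cylinder, the flexible regions may be folded and occupied, so PEG pushes whole cylinders into grains. The rise in turbidity then marks clumping. Cells may have free subunits, perhaps supplied by chaperones, whose threshold this experiment has not measured. The procedure follows from that.

1. The subunits must be released with their cores intact. Titrate urea, following size by light scattering and structure by circular dichroism. Allow for some helicity lost through disassembly, and select the lowest sufficient concentration, U. Stop if the core unfolds first, or if assembly itself drives condensation.

2. Release must precede crowding, so premix the protein in urea at a concentration P that dissociates it and that the core tolerates.

3. Dilution could allow reassembly, so the final sample must still contain U. If the premix is a fraction f of the volume and the other solution contains urea at X, then U = fP + (1 − f)X. Hence X = (U − fP)/(1 − f). For U = 3 M, P = 4 M and f = 0.5, X is 2 M. Put twice the final protein concentration in the premix, and twice the final PEG and salt in the other solution. Buffer both.

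4. Scattering is ambiguous, so images must decide. At room temperature, read turbidity at five minutes and examine by differential interference contrast at fifteen. Include protein with buffer only, urea only, and PEG and salt only.

5. Urea might act through denaturation, so test an assembly-defective mutant without it. Mutant droplets indicate that disassembly is what matters.

6. Urea also weakens condensation and probably raises the threshold. Therefore map protein and salt concentrations with the mutant, recording where droplets first appear.

Give the modelers that boundary with its PEG and salt conditions. It describes free subunits in vitro and does not establish condensation in cells.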